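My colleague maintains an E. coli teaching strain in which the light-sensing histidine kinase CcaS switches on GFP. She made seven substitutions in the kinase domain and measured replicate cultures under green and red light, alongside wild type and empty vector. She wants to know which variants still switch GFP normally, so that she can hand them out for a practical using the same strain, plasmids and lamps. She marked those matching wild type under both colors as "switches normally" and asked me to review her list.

Her list can be used as it stands. Normal reporter output becomes misleading when it is taken as evidence of normal enzyme activity, because a much weakened kinase can still drive a complete response. A claim of that kind would need an autophosphorylation assay on purified protein. Her question, however, is whether the cells switch, and she measured exactly that under the conditions the class will use. A slower kinase that still controls GFP serves her purpose, and her label claims nothing more. She should go ahead and prepare the cultures.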